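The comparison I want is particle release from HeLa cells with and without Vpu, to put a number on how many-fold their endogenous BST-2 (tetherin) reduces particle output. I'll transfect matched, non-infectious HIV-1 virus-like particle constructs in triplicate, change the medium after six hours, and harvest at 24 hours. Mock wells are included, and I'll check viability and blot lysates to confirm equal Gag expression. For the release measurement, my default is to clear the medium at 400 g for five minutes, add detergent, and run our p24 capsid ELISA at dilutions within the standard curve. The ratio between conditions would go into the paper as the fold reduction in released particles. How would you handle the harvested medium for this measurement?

The required quantity is the ratio of particle-associated capsid in the two media. An ELISA on detergent-treated medium measures all detectable p24, so the two agree only if non-particle antigen is negligible in both conditions.

The medium change limits carry-over from transfection, dilution within the standard curve prevents saturation, and the lysate blots check Gag supply. Mock wells, however, contain no Gag and cannot reveal antigen escaping from expressing cells by other routes.

A 400 g spin removes cells but leaves small debris and soluble Gag or capsid. Good viability does not exclude these, because only a small share of total Gag may be released as particles, and leakage from a few percent of cells could rival the restricted output. Tetherin holds back enveloped particles but is not expected to retain free protein.

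For illustration, suppose particle output is 100 units with Vpu and 5 without, a true 20-fold reduction. Adding 10 units of non-particle p24 to each gives 110/15, or about 7-fold. Even 2 units lowers the ratio to about 15-fold. The actual background is unmeasured, but a modest amount would substantially understate the effect, and triplicates would simply reproduce the bias. Results differ between labs on whether non-particle p24 is abundant enough to do this. Since the number itself is to be published as particle release, particles need separating before lysis.

The medium should therefore be cleared at 400 g, passed through a low-binding 0.45 µm filter, and pelleted in equal volumes through 20% sucrose at about 100,000 g for 90 minutes at 4 °C. After careful removal of the supernatant and cushion, the pellets are lysed in equal volumes of detergent buffer and assayed by the same ELISA. The reported fold reduction is pelleted p24 with Vpu divided by pelleted p24 without it.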